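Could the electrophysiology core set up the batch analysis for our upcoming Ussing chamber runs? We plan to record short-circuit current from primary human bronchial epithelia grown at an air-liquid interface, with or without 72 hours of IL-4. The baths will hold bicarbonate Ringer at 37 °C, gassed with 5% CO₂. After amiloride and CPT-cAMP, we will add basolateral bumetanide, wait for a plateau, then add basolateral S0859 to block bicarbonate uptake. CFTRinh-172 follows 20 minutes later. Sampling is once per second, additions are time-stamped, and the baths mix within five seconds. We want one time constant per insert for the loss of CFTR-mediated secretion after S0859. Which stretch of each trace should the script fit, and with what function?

By the time S0859 goes in, amiloride has removed sodium absorption and bumetanide has removed much of the chloride secretion. The remaining current should depend substantially on bicarbonate, and you have about 1,200 points before CFTRinh-172. The obvious script would skip five seconds and fit an exponential to everything left.

Mixing and sampling are fast enough to ignore for a response lasting minutes, and waiting for the bumetanide plateau should remove most carryover. But a mixed bath does not mean an inhibited transporter. S0859 must cross the support and reach the basolateral membrane, while bicarbonate already in the cells can keep leaving through CFTR. Blocking an electrogenic transporter also changes membrane voltage, and the drug is not perfectly selective. The early trace could therefore show a shoulder or even a brief rise.

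Starting too early would fold that phase into the time constant, while starting very late would leave mostly drift. A fixed delay is also unattractive because IL-4 can change epithelial thickness and transport, so a difference in lag could masquerade as a difference in decay. The start should follow each insert's own response.

At the other end, the current need not approach zero, since CO₂ hydration still supplies bicarbonate. Nor should it be forced toward the level after CFTRinh-172, which removes secretion that S0859 spares. A second exponential would probably trade off against the plateau and give unstable estimates.

I would have the script locate the steepest sustained fall after any early peak, using a 30-second moving slope and excluding the addition artifact. Fit the unsmoothed data from that time, t₀, to the last sample before CFTRinh-172 with I(t) = C + A exp(−(t − t₀)/τ), leaving C, A and τ free. Flag traces with systematically curved residuals, and those where τ exceeds about a third of the fitted window, since their plateau is poorly defined. I am fairly confident this will give comparable values across inserts, though τ will describe the overall loss of current after uptake is blocked, rather than CFTR closing.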